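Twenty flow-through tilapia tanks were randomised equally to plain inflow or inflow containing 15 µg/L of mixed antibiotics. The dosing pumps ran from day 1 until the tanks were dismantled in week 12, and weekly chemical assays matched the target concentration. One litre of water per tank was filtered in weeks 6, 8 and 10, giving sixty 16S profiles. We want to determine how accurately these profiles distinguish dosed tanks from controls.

Bacteria suspended in a flow-through tank are continually replaced, so a water profile tends to reflect recent conditions. This makes dosing history a poor label in two periods. Early in a low-dose exposure, the shift may need about two weeks to become clear. After dosing ends, it can fade within a week, even while fish skin remains altered. Samples from those periods need labels based on their own divergence from same-day controls.

Here, sampling began in week 6 and finished while the pumps were still running. Neither period is represented, so we will label by assigned treatment.

1. All thirty profiles from dosed tanks will be positive, and all thirty control profiles will be negative.
2. We will remove contaminants identified from extraction blanks, discard failed libraries and subsample to equal read depth.
3. To describe the effect, we will calculate Bray–Curtis dissimilarities and run PERMANOVA within each week, permuting tanks. Same-day comparisons allow for the drift that also occurs in untreated water.
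4. We will report R², the treatment sum of squares divided by the total, alongside each p value. Its chance average is 1/(n−1), about 0.05 for twenty tanks.
5. We will fit a random forest using ten folds, each holding out one dosed tank and one control with all their dates. Feature selection and tuning will use training tanks only, so that recognising an individual tank cannot inflate accuracy.
6. We will report held-out sensitivity, specificity and area under the ROC curve, with intervals obtained by resampling whole tanks.

Poor performance will be reported as weak discrimination at this dose, with the labels left as assigned. Conclusions will apply to established, continuing exposure in this system. Using the model just after contamination starts or stops would require samples from those periods.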